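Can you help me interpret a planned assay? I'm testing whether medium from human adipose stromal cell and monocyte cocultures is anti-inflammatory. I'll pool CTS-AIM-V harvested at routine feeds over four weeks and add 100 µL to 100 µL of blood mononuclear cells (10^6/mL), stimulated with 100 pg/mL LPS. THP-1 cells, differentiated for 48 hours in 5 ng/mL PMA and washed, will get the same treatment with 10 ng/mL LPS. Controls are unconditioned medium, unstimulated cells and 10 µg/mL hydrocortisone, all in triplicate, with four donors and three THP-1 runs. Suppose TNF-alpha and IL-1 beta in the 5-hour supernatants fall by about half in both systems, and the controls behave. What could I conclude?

The first alternative I'd consider is that the conditioned medium harms the responding cells, since fewer working cells would release less of both cytokines. To explain your result, though, it would have to kill or disable roughly half of them early in a five-hour incubation, in both primary cells and THP-1 cells. That is a lot to ask of medium that was supporting living cultures at each feed and is now diluted by half. Acute damage to LPS-primed cells also tends to release IL-1 beta, which fits poorly with its falling alongside TNF-alpha. A viability reading at harvest would document this, but I wouldn't expect it to change the interpretation.

Spent medium could also be short of nutrients or rich in lactate. However, half of each well is fresh medium, the cell density is modest and the exposure is brief, so exhaustion is unlikely to halve the response. Your unconditioned control covers the ingredients of AIM-V itself. Stromal cells and monocytes can also release mediators such as prostaglandin E2 and IL-10 that act well within five hours, so real suppression is the more natural explanation.

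You could reasonably conclude that the pooled coculture medium has anti-inflammatory activity in vitro, cutting LPS-induced TNF-alpha and IL-1 beta release by about half. Agreement across four donors and a macrophage-like line, at LPS doses a hundredfold apart, makes that convincing. The experiment would leave open which factor is responsible, when during the four weeks it is produced, and whether coculture is needed, which would take a comparison with medium from each cell type alone.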